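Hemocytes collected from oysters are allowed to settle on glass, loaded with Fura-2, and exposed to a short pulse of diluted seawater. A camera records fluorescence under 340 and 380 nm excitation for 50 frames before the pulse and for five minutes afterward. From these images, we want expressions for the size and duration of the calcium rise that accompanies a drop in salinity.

After alignment and background subtraction, model each signal as a calcium-dependent brightness S multiplied by a fading term:

F340(t) = S340(Ca)·exp(−k340·t)

F380(t) = S380(Ca)·exp(−k380·t)

Division gives R(t) = Q(Ca)·exp(−bt), where Q = S340/S380 and b = k340 − k380. Fading therefore cancels only if the rates match. Otherwise a time-dependent factor survives, which no constant subtraction can remove, and it biases amplitude and especially duration.

Wherever calcium is at rest, Q equals a constant a, so R reduces to D(t) = a·exp(−bt). This holds before the pulse, given quiet cells. It often fails in the last frames, where lingering calcium would be mistaken for drift. Hence we fit D to the cell-averaged pre-pulse ratio alone, with b unrestricted in sign, and extrapolate.

Solving for Q gives each hemocyte's corrected trace:

Q(t) = R(t)·exp(bt) = R(t)·D(0)/D(t)

Subtracting its resting mean leaves a peak A at tp, and fitting A·exp[−(t − tp)/τ] yields the decay time τ.

An error δ in b multiplies Q by exp(δt), which grows with time. Long baselines therefore matter, and unresponsive hemocytes should be checked for flatness at the end.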